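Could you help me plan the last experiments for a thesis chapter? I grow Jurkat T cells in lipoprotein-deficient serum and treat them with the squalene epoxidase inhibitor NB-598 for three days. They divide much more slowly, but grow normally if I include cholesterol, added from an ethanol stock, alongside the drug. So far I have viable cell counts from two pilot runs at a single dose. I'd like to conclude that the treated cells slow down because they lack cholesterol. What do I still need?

Your interpretation is reasonable, and a standard add-back with proper controls will support it.

This sort of rescue becomes ambiguous when the inhibitor is 25-hydroxycholesterol. It represses SREBP-2 target genes, and soluble cholesterol can restore their expression, removing the very block it was meant to bypass. NB-598 binds the enzyme directly and remains present during your rescue. Its action doesn't depend on repressing those genes, so you have no need for a transcript panel before reading the result. I would proceed as follows.

1. Titrate NB-598 and choose the lowest concentration that clearly slows growth while leaving most cells alive. This reduces the chance of unrelated toxicity.

2. Set up vehicle, drug, cholesterol alone and drug plus cholesterol from one cell suspension. Match the solvents, seeding density and serum lot across all wells.

3. Include several cholesterol concentrations, and inspect the wells for precipitate. You are looking for recovery that rises with dose and then levels off. The cholesterol-only wells will show whether the supplement boosts growth regardless of the drug.

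4. Count live and dead cells daily. Calculate population doublings as log2(final live count divided by starting live count). Repeat on at least three separate occasions, treating each run as one replicate, and test whether the drug's effect on doublings shrinks when cholesterol is present.

5. Wash parallel samples thoroughly and measure cellular cholesterol, normalised to cell number or protein. You need that measurement if the chapter is going to describe the cells as depleted.

The comparison in the fourth step carries most of the argument. If it confirms your pilots, write that cholesterol supply limits Jurkat proliferation when squalene epoxidase is inhibited in lipoprotein-deficient medium.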